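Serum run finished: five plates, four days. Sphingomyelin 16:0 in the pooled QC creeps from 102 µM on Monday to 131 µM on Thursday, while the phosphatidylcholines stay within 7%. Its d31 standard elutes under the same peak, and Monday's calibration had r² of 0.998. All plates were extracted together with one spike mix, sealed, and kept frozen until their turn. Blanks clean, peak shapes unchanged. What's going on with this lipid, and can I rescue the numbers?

My best bet is calibration drift. The area ratio can shift over days even with a co-eluting deuterated standard, particularly for sphingolipids, though why is unclear. A good r² says nothing about slope stability, and a slope 28% steeper would explain Thursday's result.

Plot both raw areas and any later calibration slopes against time. Also inject a QC neat and diluted tenfold: a higher ratio on dilution suggests detector saturation, and Monday could be the wrong day. Check PC 32:0 too, which shares the standard's nominal 734 to 184 transition and may have drifted out from under it. That needs better separation or a sphingoid fragment.

If each plate had calibrators, recalculate samples and QCs against the nearest acceptable curve, without pooling curves, and confirm that the trend disappears. Otherwise, reinject in random order with any necessary fix and a curve per plate. If the extracts are gone, correct against the pooled QC trend, check that withheld QCs agree within 15%, and report relative values. Neither correction fixes saturation, which affects high samples disproportionately.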